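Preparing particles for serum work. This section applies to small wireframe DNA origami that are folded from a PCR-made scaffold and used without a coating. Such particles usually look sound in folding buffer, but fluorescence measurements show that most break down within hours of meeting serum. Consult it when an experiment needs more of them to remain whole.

1. Amplify the scaffold with 40 µM α-thio-dNTP and 160 µM normal dNTP per base, because 15–20% substitution roughly doubles ten-hour survival.
2. Do not increase the share just because PCR still works. Folding suffers at 35% and is poor at 50%, which undoes the protection.
3. Compare folding with unmodified particles by microscopy and gel. If it is worse, substitute less, since additional staples are unlikely to rescue it.
4. For each new shape, test 0, 10, 15, 20 and 35% in one serum lot, because the optimum is only approximately known.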